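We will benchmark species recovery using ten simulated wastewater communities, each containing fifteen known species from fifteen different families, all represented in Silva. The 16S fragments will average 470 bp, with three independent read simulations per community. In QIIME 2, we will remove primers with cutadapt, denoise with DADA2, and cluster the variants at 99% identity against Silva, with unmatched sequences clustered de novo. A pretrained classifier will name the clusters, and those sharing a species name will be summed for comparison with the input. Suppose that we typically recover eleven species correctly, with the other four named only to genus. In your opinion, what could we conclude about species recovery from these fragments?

You could conclude that, with this pipeline, fragments of about 470 bp typically identify 11 of 15 species (73%) and place all fifteen in a genus. The remaining four are detected but unresolved at species level.

That is a credible outcome. The fragments cover only about a third of the 16S gene, and related species are often identical or nearly so across such a stretch. A classifier that cannot choose between them should stop at genus. Since every input species is represented in Silva, missing references do not explain the shortfall.

Clustering at 99% might seem a risk, because it can merge sequences differing by up to about four bases. Here, though, the members of each community come from different families and should differ by far more, so they will not collapse into one another. Summing clusters by name also prevents variant gene copies from being counted as extra species.

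Report the 73% as the workflow's recovery rate for these diverse, reference-covered communities, with the range across the ten communities and the three simulations treated as technical replicates.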